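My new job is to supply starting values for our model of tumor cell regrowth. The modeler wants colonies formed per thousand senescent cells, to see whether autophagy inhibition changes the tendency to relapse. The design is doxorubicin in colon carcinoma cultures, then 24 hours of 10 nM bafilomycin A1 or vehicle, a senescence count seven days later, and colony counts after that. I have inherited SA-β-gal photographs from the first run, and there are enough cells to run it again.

Everything hangs on the denominator, and those photographs cannot supply it. Bafilomycin can leave SA-β-gal almost undetectable a week later while cells otherwise still look senescent. Dividing by blue cells could hugely exaggerate relapse in that arm. Any combined score requiring blue would do the same, so I will repeat the run with the stain outside my definition.

1. I will sample and count both arms and untreated cells before the pulse, at washout and on day seven.
2. I will fix harvested adherent cells in 70% ethanol, stain with propidium iodide and RNase, and collect at least 10,000 events on a logarithmic DNA scale, removing doublets but keeping giant cells.
3. I will align histograms on the untreated G1 peak and use identical 2C, 4C, 8C and 16C gates.
4. I will divide cells above 4C by intact singlets, then multiply by the dish count. I need both values, because slower diploid regrowth alone raises the fraction.
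5. In parallel wells, I will score cells that remain negative after 24 hours of EdU and exceed the untreated 95th percentiles for size and p21. That fraction times the cell count is my denominator, since it includes arrest at 2C and 4C.
6. I will corroborate with secreted IL-8 and VEGF per cell, and measure death, which can also raise IL-8.
7. I will follow sister dishes and calculate 1,000 × colonies per dish ÷ senescent cells per dish.

LysoTracker and side scatter offer no shortcut, as both can rise while the stain is failing. The evidence rests largely on one line at one dose, so I will check that my score roughly tracks SA-β-gal after doxorubicin alone. I must also tell the modeler that some polyploid cells can produce progeny, and that this ratio does not reveal which cells founded the colonies.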